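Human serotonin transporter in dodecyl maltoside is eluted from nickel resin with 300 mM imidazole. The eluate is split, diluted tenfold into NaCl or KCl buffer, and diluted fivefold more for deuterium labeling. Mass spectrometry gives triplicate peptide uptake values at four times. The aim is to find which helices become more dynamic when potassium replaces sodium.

Each measured uptake is the imidazole-free value, D, plus that state's response, r, to imidazole (30 mM during equilibration, 6 mM during labeling). Subtracting gives:

Measured difference = [D(K+) − D(Na+)] + [r(K+) − r(Na+)].

The second bracket vanishes only for equal responses, which equal concentrations cannot guarantee. In this transporter, r can be negligible in sodium yet positive in potassium, including in helices 10 and 12 and the C-terminal helix. Eliminate that bracket by dialyzing into each buffer, or measure it by labeling both states with and without imidazole. Attribute only the first bracket to the ions.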